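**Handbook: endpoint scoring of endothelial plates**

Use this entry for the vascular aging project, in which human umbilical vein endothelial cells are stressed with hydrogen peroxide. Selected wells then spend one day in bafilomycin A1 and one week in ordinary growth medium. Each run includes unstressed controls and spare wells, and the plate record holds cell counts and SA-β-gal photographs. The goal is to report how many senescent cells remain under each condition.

The blue color comes from a lysosomal enzyme, and may barely develop even a week after bafilomycin.

1. Exclude SA-β-gal from your criteria, because pale cells may still be senescent.
2. Label with EdU for 24 hours to reveal cycling. Count negative cells above the unstressed 95th percentiles for size and p21.
3. Measure the fraction and number above 4C with propidium iodide. Prefer imaging if these are rare, since ploidy misses diploid arrest.
4. Check that your score matches staining in peroxide-only wells, because the evidence comes mainly from one cancer line.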